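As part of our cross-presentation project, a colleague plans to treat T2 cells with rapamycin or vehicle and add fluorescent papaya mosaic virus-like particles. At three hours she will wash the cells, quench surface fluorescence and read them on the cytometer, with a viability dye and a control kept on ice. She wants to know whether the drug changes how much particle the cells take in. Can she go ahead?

Yes. Rapamycin complicates these experiments when washed, treated cells stimulate T cells and IFN-γ is taken as a measure of processing. That response falls even with minimal peptide, so it needs a matched peptide control. Her signal is particle fluorescence inside the T2 cells themselves. Neither poorer stimulation nor drug reaching T cells could enter that measurement, and a peptide arm would add nothing.

She should gate on live single cells, subtract the ice control, and compare median fluorescence between drug and vehicle across independent repeats. I approve the plan as written.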